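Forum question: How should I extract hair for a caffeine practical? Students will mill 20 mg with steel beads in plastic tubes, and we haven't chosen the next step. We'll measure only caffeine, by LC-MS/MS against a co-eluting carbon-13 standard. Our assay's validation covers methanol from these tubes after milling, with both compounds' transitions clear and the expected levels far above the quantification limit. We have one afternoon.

Best answer: The quickest route puts solvent into a container just scuffed by grinding, and scuffed plastic leaches. In untargeted hair profiling, that adds false features and can suppress real ones, so the powder is first moved to a clean tube.

To change a result, though, the contaminants must either mimic the analyte or distort its measurement. Yours may well leach, but they don't appear in your transitions. Any suppression acts equally on caffeine and its co-eluting standard, leaving their ratio intact, and you have signal to spare.

So extract in the milling tube. Weigh the dry hair, mill it, and add the standard with 1 mL of methanol. Sonicate on ice for an hour, centrifuge until clear, and calculate caffeine from the peak ratio and the starting hair mass.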